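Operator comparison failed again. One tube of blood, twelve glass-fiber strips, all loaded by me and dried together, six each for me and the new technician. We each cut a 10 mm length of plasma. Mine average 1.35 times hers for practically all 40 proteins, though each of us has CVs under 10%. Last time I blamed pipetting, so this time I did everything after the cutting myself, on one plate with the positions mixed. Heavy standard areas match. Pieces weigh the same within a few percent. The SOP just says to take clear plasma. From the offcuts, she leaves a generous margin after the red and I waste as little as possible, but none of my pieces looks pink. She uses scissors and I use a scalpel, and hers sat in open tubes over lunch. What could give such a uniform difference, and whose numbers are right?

My best bet is where you cut. On glass-fiber strips, the first 5 mm or so beyond the red cells can yield nearly twice as much protein per area as the rest, even where the plasma looks clear. Proteins rise together there, so including that band while she skips it could explain your uniform 1.35. Equal weights don't exclude this, since you're mostly weighing glass. The cutting tool and lunchtime wait are unlikely to shift 40 dry proteins equally.

To check, swap cutting positions on fresh strips, keeping your own tools. The high result should follow the position. Also measure total protein in consecutive 5 mm pieces to map the gradient, which may differ between devices.

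Her position is easier to reproduce, but neither set is automatically right, so compare both with liquid plasma from the same blood. Unless your map says otherwise, specify one piece from 5 to 20 mm beyond the red edge in the SOP. Normalizing to total protein may rescue existing data for relative comparisons.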